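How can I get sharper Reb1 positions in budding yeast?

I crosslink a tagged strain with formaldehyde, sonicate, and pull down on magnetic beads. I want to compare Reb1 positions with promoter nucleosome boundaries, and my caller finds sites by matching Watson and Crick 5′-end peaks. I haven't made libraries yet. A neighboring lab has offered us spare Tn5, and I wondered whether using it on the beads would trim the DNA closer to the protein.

Expect it to make your positions worse. Ligate adapters to the sonicated DNA instead.

Your caller works because each recovered fragment contains the crosslink, leaving Watson starts on the left and Crick starts on the right. After tagmentation, both kinds appear on both sides. The likely reason, though unproven, is that Tn5 keeps severed pieces attached through the washes. Inserts also tend to run longer, giving shoulders hundreds of bases wide. Neither more Tn5 nor the 9 bp read correction will rescue the pairing.

Shear reproducibly short, because that sets your resolution. Elute the ChIP, reverse crosslinks and purify. Follow with end repair, A-tailing, T4 adapter ligation and indexing PCR. Clear out dimers while sparing short inserts, and sequence paired-end.

Next, plot the strands separately around strong, isolated Reb1 motifs at both 200 bp and 2 kb scales. Confirm that you see two offset lobes, and measure their spacing d. Shift each strand inward by d/2, smooth, and call the summit. Use replicate agreement and distances to motifs to judge your precision.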